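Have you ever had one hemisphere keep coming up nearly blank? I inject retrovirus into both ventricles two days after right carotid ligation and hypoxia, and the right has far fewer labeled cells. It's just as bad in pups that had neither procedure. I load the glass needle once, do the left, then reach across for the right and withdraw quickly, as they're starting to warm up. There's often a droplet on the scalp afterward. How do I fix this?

My best bet is reflux from the second injection. The droplet and quick withdrawal fit, and your uninjured pups argue against ligation or hypoxia.

Inject 1 µl or less over a minute, wait 30 to 60 seconds, then withdraw slowly. Use a fine, beveled tip, and keep the pup on a covered cold block within your approved anesthesia time so you needn't rush.

Reaching across could also make you miss the ventricle, so rotate the pup to match angles. The needle may also be clogging or running low, so reload and check flow between sides.

To distinguish these, inject a few pups with 0.05% Fast Green, right side first in half, and examine the brains immediately. Failure on the second side implicates reflux or delivery, while failure always on the right implicates aim. If time remains tight, inject only the right and compare with shams.

Once uninjured pups label evenly, injured pups may still run lower on the right, probably because the insult kills dividing progenitors that the virus would infect, so report counts alongside fate percentages.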